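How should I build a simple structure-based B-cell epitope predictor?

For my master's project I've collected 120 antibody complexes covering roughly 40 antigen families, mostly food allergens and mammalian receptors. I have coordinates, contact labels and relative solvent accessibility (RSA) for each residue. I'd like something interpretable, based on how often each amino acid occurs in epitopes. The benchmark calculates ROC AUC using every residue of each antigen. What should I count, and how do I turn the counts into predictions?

Best answer: Use spatially summed log-odds, and count the protein interior as part of your background.

With an RSA column to hand, you may be tempted to discard buried residues and handle exposure separately. However, epitopes differ far more from cores than from other surface, and your benchmark gives credit for recognising that difference. Stricter filters lose more of it. A 10% cutoff can cost several hundredths of AUC, and refitting with exposure will not close the whole gap.

**Make the table.** Split by homology and fit everything on training folds only. An epitope residue lies within 4 Å of the antibody. All other antigen residues are background, with no RSA filtering or matching. Down-weight near-duplicates, add pseudocounts, and take L(a) = log[p_epitope(a)/p_background(a)], where p is the frequency of amino acid a in that set.

**Sum in space.** On the biological assembly minus antibody, total the L values within Cα distance k of each residue, weighted by 1 − 0.8d/k at distance d. Search 4–28 Å, anticipating something near 22 Å. Sequence smoothing is unlikely to help.

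**Add exposure.** On that same assembly, count neighbours in the half-sphere towards which the side chain points, and negate the count. Tune α in (1 − α) × sum + α × exposure. Expect roughly 0.01 extra AUC. Select the exposure measure by combined performance, because one that is weak alone may complement the sum best.

**Test it.** For each complex, exclude that antigen's other known epitopes from the negatives. Run the sum, exposure and their combination through the same folds, obtain per-antigen AUCs, average within families, and pair the comparisons by family. A filtered table should replace yours only if it wins that test. Check confident false positives for omitted subunits, glycans or membrane.

In your thesis, explain that the table reflects surface composition as well as antibody preference. If you later rank exposed residues alone, either background might be better, so try both with surface-only AUC.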